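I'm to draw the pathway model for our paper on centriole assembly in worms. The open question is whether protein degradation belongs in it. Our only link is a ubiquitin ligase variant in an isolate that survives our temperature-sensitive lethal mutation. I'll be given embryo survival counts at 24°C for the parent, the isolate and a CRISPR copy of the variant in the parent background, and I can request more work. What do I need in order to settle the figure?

The whole branch hangs on whether this variant is a suppressor, so I need to get that call right first. If the CRISPR line clearly rescues at 24°C, I have my answer. If it barely differs from the parent, I can't erase the branch yet. A recreated allele can look almost dead at the usual temperature even though the original isolate depends on it. That is known for just one allele, and I have no idea how common it is, so I'll check ours.

My first request would be counts at 23.5°C alongside 24°C, since half a degree can turn feeble rescue into obvious rescue. I shouldn't mistake that offset for an optimum. I want the temperature measured at the plates, and I want the unedited parent in both sets, because it may survive better when cooler too.

The parent's surviving fraction at each temperature is my baseline. I also need to know whether the ligase variant costs viability alone. If so, I'll multiply the two single mutants' surviving fractions and compare against that product.

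My next request would be to change the variant back to wild type in the isolate, then score that strain against the untouched isolate at 24°C. This asks directly whether the rescue we started with needs the variant.

I mustn't draw a second modifier just because the copy is weaker than the isolate. Helper variants are one possibility, but so is a harmful change in the edited line. Another independent line would test for an editing mishap, while leaving a variant in the stock untested.

So the ligase goes in as a suppressor if it clearly rescues at 24°C, and as a partial suppressor if it clearly beats the baseline only at 23.5°C. Failing both, it stays as a contributor if reversion removes or clearly reduces rescue. Otherwise I'll leave the branch out.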